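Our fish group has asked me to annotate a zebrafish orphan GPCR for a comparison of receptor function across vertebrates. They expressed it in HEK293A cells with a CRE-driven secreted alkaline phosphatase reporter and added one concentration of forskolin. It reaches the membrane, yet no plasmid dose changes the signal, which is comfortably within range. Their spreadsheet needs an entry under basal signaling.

I can only enter "no net change" so far. Gs and Gi could both be active and balancing each other, however much range remains. I will redo the doses with no, low and high forskolin, dividing each reading by its matching vector control. Stimulation shows best against a quiet background and inhibition against a strong one. Then I will block Gi/o with pertussis toxin to uncover any rise, and separately use Gαs/olf knockouts that still respond to forskolin to uncover any fall. "Neither detected" requires flat results throughout, with reference receptors confirming both interventions.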